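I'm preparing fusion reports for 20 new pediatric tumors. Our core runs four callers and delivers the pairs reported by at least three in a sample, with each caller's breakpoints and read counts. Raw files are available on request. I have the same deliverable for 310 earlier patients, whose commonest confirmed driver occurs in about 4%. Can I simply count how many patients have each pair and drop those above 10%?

Yes. Simple counting goes wrong when a table includes anything reported by any caller, because one noisy program can then make a real driver look like a frequent artifact. Every row in your files already has three callers behind it, in old and new cases alike. No program can inflate a count on its own, so go ahead as planned.

1. Standardize gene names and match pairs regardless of order, keeping the reported orientations, breakpoints and read counts.

2. For each pair, count the earlier patients who have it, once per patient, and divide by 310.

3. Drop pairs above 10%, meaning those found in 32 or more patients. That leaves a comfortable margin over your commonest driver. Look over the dropped pairs and their callers, since programs can share errors.

4. Remove likely read-throughs between genes on the same strand and under 200 kb apart. Require four supporting reads from at least one caller.

5. Exempt known pathogenic pairs from steps 3 and 4. Ask the core to search the new tumors' raw files for these pairs too. Keep those with two callers, and list single-caller detections for review even if they have only one read. Do not add these extra calls to the frequency table.

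6. Run confirmed cases and diluted positive controls through the process, leaving each tested patient out of the table. Repeat with the exemption switched off and note where any true fusion disappears, including at the core's three-caller requirement. This tells you how an unlisted driver would fare.

Arrange separate review for internal tandem duplications and intergenic breaks if few of the four programs can detect them, because they may never reach your files. For ordinary gene fusions, the archive is suitable as it stands.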